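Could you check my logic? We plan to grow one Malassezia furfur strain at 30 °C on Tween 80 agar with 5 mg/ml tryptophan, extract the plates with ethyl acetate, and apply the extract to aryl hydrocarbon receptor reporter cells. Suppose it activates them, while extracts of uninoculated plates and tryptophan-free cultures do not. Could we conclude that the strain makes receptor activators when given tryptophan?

You could. A medium this spare does invite a question, because cells can survive on a diet that leaves them unable to manufacture much. Erwinia bacteria in food repel fly larvae on nutrient agar but not on plain agar, probably because making the repellent takes fresh nutrients.

For such a shortage to mislead you, it must suppress production, and you must read the low output as inability. That can happen when M. furfur isolates are ranked on Tween 80 agar at up to 0.5 mg/ml tryptophan, where a capable strain may look weak.

You are using ten times that concentration, at which this agar is an established way to prepare active metabolites, and your conclusion rests on activity being present. Keep the medium and extract the plates as planned.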